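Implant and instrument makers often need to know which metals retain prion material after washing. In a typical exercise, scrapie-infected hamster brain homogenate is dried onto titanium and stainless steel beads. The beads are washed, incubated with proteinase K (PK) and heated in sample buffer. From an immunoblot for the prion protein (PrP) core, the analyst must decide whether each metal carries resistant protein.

Compare each metal with beads of the same metal coated with uninfected brain, and call PrP resistant when it outlasts PK only on the infected beads, wherever the bands run. The familiar 6–8 kDa decrease is expected for digestion in suspension. Protein digested on steel can instead keep its original mobility while losing intensity, so an analyst who insists on smaller bands may declare a contaminated metal clean.

The comparison requires identical drying, washing and loading. Without PK, both infected and uninfected beads must give distinct bands. With PK, the uninfected beads must be blank, which demonstrates that binding alone does not preserve normal PrP. Begin at 25 µg/mL for 30 minutes at 37°C with shaking, and titrate for each metal until this holds. Digest free homogenates alongside, expecting the uninfected one to disappear and the infected one to shift.

Knowledge of the unshifted pattern is confined to one mouse-adapted strain on 316L steel. Hamster prions or titanium may behave differently, so inspect both size regions for each metal. An empty lane does not demonstrate freedom from infectivity.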